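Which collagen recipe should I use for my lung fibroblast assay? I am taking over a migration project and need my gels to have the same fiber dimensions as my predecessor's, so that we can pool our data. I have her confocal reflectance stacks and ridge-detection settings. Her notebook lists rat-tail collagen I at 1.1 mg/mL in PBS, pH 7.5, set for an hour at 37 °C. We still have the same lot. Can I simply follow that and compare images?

Yes, follow her recipe and compare the images.

A standard gel becomes the wrong choice when you must reproduce the thick bundles of a tissue such as lung or perimysium. Collagen on its own assembles too finely for that job. There you would add 8 kDa polyethylene glycol at 100% fractional volume occupancy, since that degree of crowding builds larger bundles than even gelation at 4 °C.

Although your cells come from lung, the thing you are matching is a plain collagen gel set at 37 °C. The same preparation should give you the same fine network. Crowding would enlarge the fibers and could stiffen the gel severalfold, and either change could alter migration and spoil the pooling.

Keep the collagen concentration, pH, buffer and incubation as she recorded them. Image a few independently cast gels with her objective, field size and pixel size, because the frame cuts off long fibers and resolution limits the measurable widths. Run her ridge-detection settings on both sets. If the width and length distributions agree within her batch variation, start your assay.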